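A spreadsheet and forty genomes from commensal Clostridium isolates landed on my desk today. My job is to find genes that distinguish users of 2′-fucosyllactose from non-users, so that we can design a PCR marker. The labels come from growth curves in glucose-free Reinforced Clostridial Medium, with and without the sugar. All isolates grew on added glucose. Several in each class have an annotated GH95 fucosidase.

Every "non-user" label rests on growth in one broth, and that broth can conceal consumption that appears in yeast-Casitone medium. Good glucose growth doesn't exclude this, so my marker might merely predict behaviour in one recipe. I'll relabel the negatives "undetermined" and request cultures in both media, with no-sugar controls and chromatography for residual sugar. Meanwhile, I'll check the GH95 carriers for signal peptides and fucosyllactose transporters, since either would justify trying further media. Evidence across species is thin, so I'll wait for the retest before associating genes with labels.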